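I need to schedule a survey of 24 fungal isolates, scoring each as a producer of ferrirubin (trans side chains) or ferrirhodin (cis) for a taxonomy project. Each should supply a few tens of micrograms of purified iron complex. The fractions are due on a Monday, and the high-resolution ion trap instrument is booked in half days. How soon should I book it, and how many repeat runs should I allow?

Both answers assume that each run can distinguish two compounds of equal mass. Repeats reduce noise, but help little if the compounds are measured in a form in which they behave alike. Here that form is the iron complex, since both isomers give similar fragments. Booking Monday afternoon for triplicates could leave me with 72 consistent spectra and the false impression of a single chemotype.

The schedule therefore needs a bench step. Once iron is removed, the protonated trans compound loses internal hydroxyornithine (130.074 Da) and retains all three acyl groups, whereas the cis compound mainly loses successive acyl groups (112.052 Da). This is an empirical rule with no known mechanism.

On Monday I'll treat part of one fraction with excess 8-hydroxyquinoline for 30 minutes at 60 °C, followed by five chloroform extractions and C18 desalting of the aqueous phase. A Tuesday session will show whether that works at my scale. If so, I'll prepare the rest for Friday, fragment m/z 958.47 at about 35% normalized collision energy, and use two repeats to check that each pattern holds at lower and higher energy.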